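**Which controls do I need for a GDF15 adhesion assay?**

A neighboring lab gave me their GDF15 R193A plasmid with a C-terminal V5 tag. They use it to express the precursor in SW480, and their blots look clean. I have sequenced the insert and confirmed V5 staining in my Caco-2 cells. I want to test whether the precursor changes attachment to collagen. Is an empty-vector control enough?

**Best answer:** You also need to show that the mutant stays uncut in your cells. Lines have different proteases, and Caco-2 produces mature-sized GDF15 despite R193A. You could therefore credit the precursor with an effect of its product.

Transfect vector, wild type and mutant into both Caco-2 and SW480, then probe reduced conditioned medium for V5. Lysates won't help, since even wild type looks unprocessed there. Expect precursor around 35–40 kDa and a smaller band around 12–15 kDa, allowing for the tag. Divide the smaller band's signal by the sum of both, and compare mutant with wild type in each line. Matrix-bound precursor can make this fraction read high.

Also look through the whole protein for two arginines with two residues between them. Cutting at one such motif, residues 209–212, would give a product within 2 kDa of normal mature GDF15. That explanation is untested, and the escape itself rests on immunoblots. To investigate, try convertase and metalloproteinase inhibitors separately, and make a double mutant, checking its secretion.

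If mature protein is more than negligible, switch line or construct before measuring adhesion.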